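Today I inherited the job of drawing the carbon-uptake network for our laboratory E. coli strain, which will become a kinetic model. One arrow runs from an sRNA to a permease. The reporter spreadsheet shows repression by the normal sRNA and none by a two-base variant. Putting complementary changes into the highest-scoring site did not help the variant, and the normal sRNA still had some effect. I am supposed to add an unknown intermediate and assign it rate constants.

That intermediate rests entirely on one failed rescue. If the altered sRNA segment normally binds the permease message in two places, the variant lost both contacts and got only one back. The normal sRNA would still have one too, which could explain its residual effect. I will mark the arrow as unresolved and settle it before fitting anything.

The search matters most. I will run the 10–15 sRNA nucleotides spanning the mutation against the full leader and early codons, with wobble pairs permitted. Then I will mask the winner, repeat the prediction and read the sequence myself. Short, poorly scoring matches stay on my list wherever they lie.

Next I will draw the duplexes one at a time and mark the bases opposite the mutation. My replacements must restore pairing without disturbing the Shine-Dalgarno core, start codon or local fold. Supposing I find one extra site, I need the existing reporter, one changed at the new site, and one with all four substitutions.

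These three and the unmodified reporter each get empty vector, normal sRNA and variant. Fold repression is empty-vector activity divided by activity with sRNA, calculated within each reporter because leader edits can move the baseline.

If only the four-change reporter responds well to the variant and escapes the normal sRNA, both sites contribute. If both single-site reporters respond to both sRNAs, the sites are probably redundant. Either way I would draw a direct arrow, checking the switch by gel shifts of both sRNAs against the combined mutant RNA. I cannot assume two sRNAs bound at once in the equations without measuring stoichiometry.

The evidence that joint repair can be necessary is thin, so I cannot say how likely it is here. If there is no other site, or joint repair fails, I will weigh misfolding and a wrong prediction alongside the proposed intermediate.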